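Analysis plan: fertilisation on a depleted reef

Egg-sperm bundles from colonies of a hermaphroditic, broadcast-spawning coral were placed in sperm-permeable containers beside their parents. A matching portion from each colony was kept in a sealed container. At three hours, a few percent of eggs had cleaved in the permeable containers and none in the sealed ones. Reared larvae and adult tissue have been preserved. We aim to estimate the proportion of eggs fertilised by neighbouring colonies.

Genotype larvae and adults at several hundred SNPs, and assign paternity with each mother included as a candidate father. Report total fertilisation multiplied by the fraction of larvae sired by other colonies.

We will not subtract the sealed controls, because a few percent fertilisation can be entirely selfing even when they show none. Bundled eggs meet their parent's sperm, and selfing can begin hours late, after scoring. Evidence for that delay is limited, so future controls will be rescored at six hours. If genotyping fails, we will report total fertilisation as an upper bound that could all be selfing.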